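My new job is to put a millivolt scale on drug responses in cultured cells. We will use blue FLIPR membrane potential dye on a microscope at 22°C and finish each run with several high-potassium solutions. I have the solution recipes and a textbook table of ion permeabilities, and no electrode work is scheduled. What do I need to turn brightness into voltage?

Everything depends on the voltages I assign to those solutions. Putting textbook permeabilities into the Goldman-Hodgkin-Katz equation loses a third to a half of each response in some HEK cultures, probably by giving ions other than K⁺ too much weight. Nernst, fitted above 10 mM K⁺, gets within roughly 10% of voltage clamp there.

So I need a 5 mM baseline and steps to 15, 30, 60 and 120 mM, swapping Na⁺ for K⁺ at constant dye and quencher. After subtracting background, I will regress ln(F/F0), the log of plateau over baseline, on ln(K/5), leaving the intercept free. The slope is the apparent charge, |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

That requires K⁺ to govern the potential, which is not true even of every HEK culture. My check is the clamp value of about 0.7. A slope of 1 or more points towards undersized answers, while one far under 0.6 could leave them doubled or worse.

I will convert preparations that give straight lines near 0.6–0.7 and take the others to the patch rig.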